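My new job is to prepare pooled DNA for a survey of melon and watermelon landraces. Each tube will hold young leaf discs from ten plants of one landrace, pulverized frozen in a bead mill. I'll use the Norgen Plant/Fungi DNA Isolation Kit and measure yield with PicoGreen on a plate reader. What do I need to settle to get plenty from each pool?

Pooling and milling still leave me with frozen young leaf powder going into Norgen's buffer, so lysis temperature matters just as it does for single plants. My reflex would be to set the block to 65°C. For both these crops, though, room temperature yields about half again as much DNA, which means heating would throw away around a third of what I could have. The plate reader only changes how I measure it. I'll give every pool 10 minutes at about 25°C and leave the other steps alone.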